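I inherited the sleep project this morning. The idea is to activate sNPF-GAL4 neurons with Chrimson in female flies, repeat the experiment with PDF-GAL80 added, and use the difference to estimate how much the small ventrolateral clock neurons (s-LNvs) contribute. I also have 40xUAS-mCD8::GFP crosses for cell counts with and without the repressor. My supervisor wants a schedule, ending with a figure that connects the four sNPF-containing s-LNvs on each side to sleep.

Everything depends on the driver reaching those cells, and the number four only tells me where the peptide is. A GAL4 line can miss part of its gene's pattern. With sNPF-GAL4, even after antibody staining of this reporter, I should expect about zero labeled s-LNvs per hemisphere in females and under 0.5 in males. The same goes for the two dorsolateral cells, the LNds. Tagged Chrimson is rarely visible in clock neurons either. My images could therefore look equally blank with and without GAL80.

First I need counts for our stock. Those estimates are thinly supported, concern one line and do not prove that the sexes differ. I will pilot males and females separately, fix around ZT20, and mark cells using Timeless and PDF before opening the GFP channel. Green mushroom bodies will tell me that the cross and stain worked.

Then I can write the schedule. Finding k positives takes k/(2rf) brains, with r positives per hemisphere and a fraction f of hemispheres countable. If I wanted twelve cells, with r at 0.25 and f at 0.8, I would need thirty brains. The peptide map would have told me two.

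If r is near zero, I will propose another driver, perhaps a knock-in, and count that too. Otherwise I can only bound the labeling. No positives in n brains gives a 95% upper limit of 1 − 0.05^(1/n), about 14% of brains for twenty. Either way, I will list animals, hemispheres, identified cells and positives.

The repressor needs a separate test against PDF-GAL4, which gives it a dependable signal to remove.

Finally, undetectable Chrimson might still be functional, so I cannot rule the s-LNvs out. But if GAL80 changes the sleep response, I must consider other neurons reached by both transgenes before giving the s-LNvs the credit.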